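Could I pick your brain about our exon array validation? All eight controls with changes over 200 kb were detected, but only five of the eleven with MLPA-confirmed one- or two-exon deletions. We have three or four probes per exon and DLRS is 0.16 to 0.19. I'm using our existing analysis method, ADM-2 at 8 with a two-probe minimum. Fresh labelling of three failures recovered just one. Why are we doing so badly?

My best bet is that ADM-2 at 8 is too stringent for such small deletions. The two-probe minimum only filters intervals that have already passed the score threshold. That score is roughly the mean log2 shift times the square root of the probe count, divided by the noise. At a DLRS of 0.18, three probes at -1 score about 9.6, but at a realistic -0.7 they score only 6.7. Your small deletions would therefore straddle the cutoff, which also fits one returning after relabelling.

Before doing more bench work, look at the probes within the six missed deletions and reanalyse the existing files at 6, then 5 if needed, keeping the two-probe minimum. Turn Fuzzy Zero off as a separate change, and set the minimum absolute mean log2 to 0.3. If the probes are clearly low and the calls appear, you have your answer.

If only one or two probes drop, or all barely move, poor probe response is the next suspect. Exon designs force probes into GC-rich or homologous sequence, especially in first exons and genes with pseudogenes. Check also that outlier flagging hasn't removed any, and that probes assigned to the exon actually lie within the deletion. These regions need replacement or additional probes, ideally giving five or more good ones per exon.

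If well-performing probes sit at zero, revisit the MLPA result. A sequence variant under a ligation site can mimic a single-exon deletion, and a tiny deletion can remove the MLPA target while sparing your probes. Sequencing across the site should resolve either.

Keep the threshold permissive and remove false calls by amplitude, since long, shallow artefacts can clear even 8. Require at least a third of a call's probes (two in a three-probe call) to reach -0.8 for losses or +0.5 for gains. These cutoffs are starting points and unsuitable for mosaics. Relax them if your confirmed deletions run shallower. Inspect every profile with a second reader, including uncalled target exons, and confirm reportable findings independently.

Count the true and extra calls across all nineteen controls and some normals to see the sensitivity and confirmation workload. If the workload is excessive, restrict the sensitive analysis to your target genes. Then lock the settings and test independent small deletions and duplications, since duplications shift only to +0.58 at best and will be harder. Keep MLPA for exons that remain unreliable.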